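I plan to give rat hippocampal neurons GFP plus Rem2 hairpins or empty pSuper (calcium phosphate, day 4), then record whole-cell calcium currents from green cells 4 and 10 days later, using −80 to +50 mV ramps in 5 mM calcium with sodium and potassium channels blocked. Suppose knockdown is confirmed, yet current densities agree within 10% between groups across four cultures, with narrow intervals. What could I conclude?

The recording measures the summed inward current through calcium channels in well-clamped membrane, mainly the soma and proximal dendrites, divided by capacitance. Overexpressed Rem2 inhibits high-voltage-activated channels, so if endogenous Rem2 were a substantial standing brake, removing it should raise this current. If it exerted no such restraint, the groups would match, as supposed. The question is whether a real effect could produce the same match.

One possibility is that the recorded cells retain enough Rem2. Calcium phosphate transfects only a small minority of neurons, so confirmation needs to apply to the green cells. However, co-precipitated plasmids usually enter together, and ten days allows considerable protein turnover. With knockdown confirmed, widespread failure is unlikely, although a small residual pool could still function.

A second possibility is dilution within the summed signal. A 30% change in a subtype carrying a quarter of the current would move the total by only about 8%, and channels at distant synapses are barely sampled. Ramps also blend activation with inactivation. These limits leave room for selective effects, but would hardly conceal a broad increase in high-voltage-activated current, which dominates under these conditions.

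Finally, compensation or hairpin toxicity, which empty pSuper does not control for, could offset an increase. The offset would have to match that increase closely at both times. This is less likely than there being little effect, especially if capacitance and raw current also agree.

The supported conclusion is therefore an informative negative: this degree of Rem2 depletion does not appreciably change total somatic calcium current density at 8 or 14 days in culture, within the bounds of the intervals. Endogenous Rem2 is probably not a major tonic limiter of that current here. Effects on individual subtypes, synaptic channels or stimulated neurons remain open, and the result does not contradict inhibition by overexpressed Rem2.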